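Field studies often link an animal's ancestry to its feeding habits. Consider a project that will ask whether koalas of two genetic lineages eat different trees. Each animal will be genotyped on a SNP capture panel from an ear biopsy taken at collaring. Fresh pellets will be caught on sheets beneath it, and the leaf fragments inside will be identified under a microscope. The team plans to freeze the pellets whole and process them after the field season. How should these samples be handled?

The pellets should be frozen whole, as planned. Freezing untreated koala pellets is a problem when they must supply the animal's own genotype. Shaving them afterwards leaves about two thirds of SNP loci uncalled, whereas shaking a fresh pellet in lysis buffer, removing it and immediately freezing the wash leaves about a sixth. In this project, the genotypes come from biopsies. The pellets supply leaf fragments, whose identification does not depend on recovering host DNA, so the ordinary procedure applies.

1. Collect intact pellets from the sheet, picking off any leaves or bark that could later be mistaken for food.
2. Place each animal's pellets in their own container. Label it with the date, location and the identifier used for that animal's biopsy, so that diet and lineage can be linked.
3. Freeze the pellets whole and keep them frozen until processing.
4. Gather leaves from the candidate food trees, and prepare reference slides showing their cuticle and stomatal patterns.
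5. Thaw the pellets, break them up and mix the material from each collection. Clear and mount the fragments by the laboratory's standard procedure, treating all samples alike.
6. Identify fragments against the reference slides, using the same counting scheme throughout and without knowing the animal's lineage. Record unidentifiable fragments separately.
7. For each animal, divide the number of fragments assigned to each tree type by the total number identified. Because leaves differ in how well they survive digestion, these proportions are an index of diet.
8. Assign lineages from the biopsy genotypes and compare diets, treating the animal as the unit of replication and allowing for the trees available to it.

A buffer wash would add field work to obtain genotypes that the tissue already provides. The team should keep its plan and store the whole pellets for microscopy.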